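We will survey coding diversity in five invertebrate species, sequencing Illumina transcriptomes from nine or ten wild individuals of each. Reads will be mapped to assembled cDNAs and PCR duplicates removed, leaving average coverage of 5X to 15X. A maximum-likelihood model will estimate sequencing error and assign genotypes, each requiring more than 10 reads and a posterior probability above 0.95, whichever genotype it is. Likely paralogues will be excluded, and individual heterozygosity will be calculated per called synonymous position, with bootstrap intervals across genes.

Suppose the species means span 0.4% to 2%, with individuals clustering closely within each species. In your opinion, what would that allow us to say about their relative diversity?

Let's imagine that the ranking turned out wrong despite tight clusters and narrow bootstrap intervals. We would need a bias shared by all individuals of a species, since neither check would reveal that.

The first candidate is depth. At an average of 5X, we might expect to miss second alleles and make a poorly covered species look uniform. But we only call positions with more than 10 reads, and we divide by called positions. With 11 reads from a balanced heterozygote, the chance of seeing just one allele is about 0.1%, and of seeing the rarer allele at most once is about 1%. The posterior cutoff may reject heterozygotes and homozygotes at slightly different rates, but to turn 2% into 0.4% we would have to lose four heterozygotes in five. Low coverage mainly costs us sites.

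Next, RNA can represent alleles unequally, and divergent alleles can map less well. Either could hide heterozygotes, but near-silencing of one allele would have to affect most genes in a species to explain this spread, which is unlikely. Mapping loss should be greatest in the most diverse species, narrowing the range. In the other direction, residual paralogues could add false heterozygotes, but after filtering they are unlikely to supply most of the signal.

Finally, our depth threshold favours highly expressed genes, and these will differ somewhat among species. Using synonymous positions limits the effect of differing constraint, although codon selection and linked selection could still shift values enough to swap close neighbours.

We can therefore conclude that these species really differ, by roughly fivefold between the extremes, in synonymous diversity of well-expressed genes in the sampled populations. The close clustering shows that this is characteristic of each sample and not driven by a few unusual animals. We can rank species whose intervals are clearly separated, treating near ties as unresolved.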